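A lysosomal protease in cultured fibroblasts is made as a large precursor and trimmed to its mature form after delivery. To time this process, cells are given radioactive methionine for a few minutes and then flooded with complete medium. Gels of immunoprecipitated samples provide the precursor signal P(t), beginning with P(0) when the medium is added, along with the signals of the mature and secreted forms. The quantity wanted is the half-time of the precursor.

With label entering at rate s(t), dP/dt = s(t) − kP. The familiar P(t)/P(0) = exp(−kt) therefore requires s = 0. If an extra fraction a enters shortly after dilution, the ratio becomes approximately (1 + a)exp(−kt), reaching one half at ln[2(1 + a)]/k. For a = 0.2, that is about a quarter too late.

Cycloheximide in the chase medium drives s toward zero, restoring the half-time ln(2)/k. Fibroblasts may not need it, so total all forms through the first 30 minutes, with and without drug, and keep it only if the untreated total rises.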